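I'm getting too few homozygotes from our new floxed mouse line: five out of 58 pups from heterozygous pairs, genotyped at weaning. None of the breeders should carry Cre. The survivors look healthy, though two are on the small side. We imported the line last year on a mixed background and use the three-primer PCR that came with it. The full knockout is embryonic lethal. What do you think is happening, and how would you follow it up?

I suspect the floxed allele is hypomorphic and some homozygotes die before weaning. You'd expect 14 or 15, and five or fewer would occur by chance only about once in 700 tries. A lethal null and small survivors fit, with the mixed background perhaps deciding who survives. The usual culprit is a retained neo cassette, followed by a loxP disrupting splicing or a regulatory element.

Rule out mistyping first, because three-primer reactions can miscall homozygotes as heterozygotes. Retype the breeders and stored pup DNA with separate reactions for each allele. Get the allele map, test for neo and for a previously deleted allele, and sequence both loxP sites.

If the deficit holds, compare transcript levels, splicing and ideally protein between homozygotes and wild-type littermates, remembering that survivors may be the mildest cases. Count pups at birth and genotype any that die. If homozygotes are already missing, examine embryos at E18.5 and around the stage when nulls die.

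If neo is present and FRT-flanked, cross to a Flp deleter, breed Flp out and recheck the ratios. Normal expression would raise the possibility of a linked recessive mutation, which backcrossing may separate. If a loxP itself is responsible, you'll probably need another allele. Meanwhile, include Cre-negative homozygous littermates and wild types in every experiment, and avoid flox/null breeding schemes, which could worsen the losses.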